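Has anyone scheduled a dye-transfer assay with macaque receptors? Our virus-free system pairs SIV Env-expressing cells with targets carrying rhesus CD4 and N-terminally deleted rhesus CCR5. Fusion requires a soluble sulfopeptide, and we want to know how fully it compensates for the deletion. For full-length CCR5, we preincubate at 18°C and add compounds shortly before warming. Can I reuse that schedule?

Change both the timing and the temperature. Engagement of the shortened receptor seems to be slow and to need bound peptide, so preincubation without peptide accomplishes little. It is also likely to be poor at 18°C.

Include 200 μM peptide from the moment the cells meet. Keep them for two hours at the warmest temperature that blocks fusion with peptide present, then for two hours at 37°C without washing. Try 27°C first, but establish the limit yourself, since this guidance comes from human CCR5. Run late-addition and direct 37°C wells to check the gain.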